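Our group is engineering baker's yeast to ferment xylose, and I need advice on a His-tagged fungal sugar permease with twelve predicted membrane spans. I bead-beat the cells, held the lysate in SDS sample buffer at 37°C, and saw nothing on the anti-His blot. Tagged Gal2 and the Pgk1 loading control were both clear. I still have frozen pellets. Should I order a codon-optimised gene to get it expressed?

Hold the order until you have blotted an unwarmed sample. A very hydrophobic permease can be present yet invisible after 37°C in SDS, and Gal2 surviving that treatment does not mean yours will.

1. Take an unused pellet, since any aggregation in the old lysate may be lasting. Process untagged yeast in parallel.
2. Bead-beat with cooling, then cut the viscosity with DNase I before introducing SDS.
3. Combine with an equal volume of room-temperature 2× Laemmli buffer to obtain 2% SDS and 5% β-mercaptoethanol.
4. Make two aliquots, then incubate for about 45 minutes, one at room temperature and one at 37°C. The room-temperature aliquot is the essential one.
5. Compare equal loads on one blot, including a long exposure, and keep the condition with the best tag-specific band. It may run about 20–25% under the calculated mass.

This remedy has only a narrow evidence base, but checking costs one blot. Log expression as unconfirmed meanwhile. If nothing appears, investigate by immunofluorescence, vary extraction or transfer, and verify the plasmid and transcript.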